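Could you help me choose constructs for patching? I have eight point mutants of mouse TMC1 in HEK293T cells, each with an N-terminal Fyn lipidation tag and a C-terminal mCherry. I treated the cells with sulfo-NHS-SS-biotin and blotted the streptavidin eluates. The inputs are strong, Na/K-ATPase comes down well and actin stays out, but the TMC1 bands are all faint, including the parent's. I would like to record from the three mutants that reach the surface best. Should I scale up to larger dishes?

I would change the assay. Your band reflects the amount at the surface multiplied by how efficiently it takes up biotin, and Fyn-tagged mouse TMC1 labels poorly even when it is there and producing currents. Its extracellular lysines are probably inaccessible, although that explanation rests on modeling. A mutation that freed one lysine could therefore look like improved delivery at any dish size. Your actin and ATPase controls would not catch this.

I would trust the pulldown only if the exact construct had exposed lysines, the mutations left them undisturbed, and a known surface version labeled well above an ER-retained one. For your panel, do the following.

1. Cotransfect every mutant with the plasma membrane marker EGFP-CAAX. Include the Fyn-tagged parent as the surface control and the parent without Fyn as the retained control.
2. Take confocal sections with a clear cell edge, choosing cells blind to construct. Fix the acquisition settings and thresholding rules for the whole set.
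3. For each cell, sum the EGFP intensity in pixels where both EGFP and mCherry exceed threshold, then divide by all above-threshold EGFP intensity. This is a thresholded Manders coefficient. Expect around 0.5 with the lipid tag and almost zero without it.
4. Repeat in independent transfections, using the spread of the controls to decide how many cells you need. Rank the means, and call differences within replicate variation ties.
5. Isolate plasma membranes from the leaders and both controls, blot for TMC1, and normalize to Na/K-ATPase. Probe for an ER marker too. Contaminating organelles give retained protein some signal, so a leader must exceed that control.

Keep any mutant supported by both imaging and fractionation, however faint its pulldown. Imaging separates large differences, but it is unvalidated for fine ranking and cannot prove insertion. Your recordings will have to establish which mutants conduct best.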